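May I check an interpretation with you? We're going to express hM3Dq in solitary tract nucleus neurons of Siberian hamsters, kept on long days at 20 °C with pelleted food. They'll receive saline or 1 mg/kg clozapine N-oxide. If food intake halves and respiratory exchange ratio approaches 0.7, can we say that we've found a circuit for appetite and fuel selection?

You would be inferring a specialised role from a single, substantial push. Such a push can tip an animal into overall energy conservation, carrying many functions with it. Your hamsters are capable of torpor, which would give both results, so you might label a general suppressor of metabolism an appetite circuit.

In mice, that dose can cause torpor-like cooling through BDNF neurons of this nucleus, probably by overstimulation. I can only suspect the same in hamsters, so check before claiming specificity. Step down through 0.3, 0.1 and 0.03 mg/kg, keeping saline and your original dose. Track expenditure hourly, and temperature before treatment and 2 and 24 hours on. About 0.03 mg/kg spares both in those mice, but your threshold may differ. Make the claim only from a dose that changes feeding and fuel use while leaving both normal.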